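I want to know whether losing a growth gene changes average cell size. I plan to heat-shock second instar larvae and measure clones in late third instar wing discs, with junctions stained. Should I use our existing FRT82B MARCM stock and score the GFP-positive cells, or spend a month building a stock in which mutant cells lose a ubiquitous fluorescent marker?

With your existing stock, one indirect signal would decide which cells count as mutant. That causes trouble wherever other cells can produce the same signal, because their normal behavior gets averaged into the result.

For MARCM to go wrong in this way, an appreciable number of cells must lose GAL80 repression without recombining. Neuroblasts of the larval central brain do so. They heritably shut down the intact transgene and produce green, heterozygous lineages, which is why clones there need independent genotyping and a background count.

You are measuring wing discs, however, where this background is rare, so a new stock would gain you little for a month's work. Use the MARCM stock, score the green cells as mutant, and compare their size with that in wild-type FRT82B clones induced alongside them.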